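How can a protein rely on an enzyme and look finished without it? Bacterial DsbA makes disulfide bonds, yet in aerated cultures some targets acquire them in its absence, probably from air. Limiting oxygen exposes the dependence. Any measurement of finished product can overlook a fault when something else completes the work.

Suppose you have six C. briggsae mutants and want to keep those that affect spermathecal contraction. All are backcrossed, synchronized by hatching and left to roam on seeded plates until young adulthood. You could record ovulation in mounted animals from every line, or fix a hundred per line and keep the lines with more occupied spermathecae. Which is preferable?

Fixed worms also show only finished work. The spermatheca corresponds to the enzyme, and crawling may correspond to air. In C. elegans, a knockdown can have normal occupancy yet fail most transits when immobilized, possibly because body movement helps expel embryos. The evidence is slight, and for C. briggsae this is only a suspicion, but counting alone risks discarding a useful mutant. Choose recording.

1. Immobilize live young adults, starting with 5% agarose and 0.05 µm polystyrene beads. Adjust until wild type almost always completes transit.
2. Film first ovulations at one frame per second until exit or for 30 minutes.
3. Take five animals per line, and ten or more after any abnormality. Score unfinished transits as failures.
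4. Count occupancy too, to learn whether the assays disagree in this species. Drop a line only when both are normal.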